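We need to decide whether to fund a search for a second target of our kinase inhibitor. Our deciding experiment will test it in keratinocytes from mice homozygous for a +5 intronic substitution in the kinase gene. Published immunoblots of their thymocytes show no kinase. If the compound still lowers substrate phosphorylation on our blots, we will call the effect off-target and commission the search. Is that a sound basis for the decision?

Not yet, because those keratinocytes may still contain the intended target. A +5 change can permit some correct splicing, and a thymocyte blank does not establish absence in skin cells. Assume residual kinase, whose inhibition could pass for an off-target effect.

First blot total kinase in wild-type, mutant and validated deletion keratinocytes on one membrane, both resting and stimulated. A mutant band missing from the deletion reveals remaining protein, though not its activity. Test the compound in the deletion cells, and fund the search if the effect persists there.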